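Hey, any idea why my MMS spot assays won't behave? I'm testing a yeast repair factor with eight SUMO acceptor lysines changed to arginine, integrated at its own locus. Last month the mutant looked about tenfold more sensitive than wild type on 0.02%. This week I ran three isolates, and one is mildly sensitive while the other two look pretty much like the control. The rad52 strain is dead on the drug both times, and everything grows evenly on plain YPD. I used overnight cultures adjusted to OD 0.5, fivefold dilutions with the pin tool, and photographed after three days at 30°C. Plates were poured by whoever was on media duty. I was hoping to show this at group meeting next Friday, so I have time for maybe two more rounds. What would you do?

I'd pour the plates myself and sequence the isolates before trusting either result. My best bet for the change since last month is the effective MMS dose, because it breaks down in hot agar and during storage. Your rad52 control dies at much lower concentrations, so it can't tell a full-strength plate from a weak one.

Plates wouldn't explain isolates differing side by side, though. Recombination during integration can bring in the marker with only some of the eight changes, so send a PCR product covering every site from all three isolates and last month's strain today. Streak them on glycerol too, to catch petites. The remaining suspect is ordinary spotting noise, since tenfold is only about one and a half of your dilution steps and overnight cultures vary in their recovery.

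For round one, start from the frozen stocks, including last month's strain. Cool one batch of YPD agar to about 55°C, add MMS in the hood to 0.01, 0.02 and 0.03%, include a drug-free plate, and use them within a day. Grow the cultures for about four hours back into log phase, match the ODs, and put every strain on each plate in duplicate. Pipetting 3 to 5 µl spots is often more even than pinning. Add a mildly sensitive strain if you have one, and photograph on days two and three, since small differences can vanish as colonies catch up.

If all the verified mutants are sensitive on fresh plates, it was the assay. If sensitivity tracks with having all eight changes, drop the incomplete isolates. If correct isolates still disagree, suspect a background mutation and backcross, which will have to wait until after Friday.

Use round two to repeat the best dose with independent cultures, plating a few hundred cells for colony counts if the effect is small. Should verified isolates look wild type both times, show that. It's a common result for SUMO site mutants, because modification often moves to other lysines.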